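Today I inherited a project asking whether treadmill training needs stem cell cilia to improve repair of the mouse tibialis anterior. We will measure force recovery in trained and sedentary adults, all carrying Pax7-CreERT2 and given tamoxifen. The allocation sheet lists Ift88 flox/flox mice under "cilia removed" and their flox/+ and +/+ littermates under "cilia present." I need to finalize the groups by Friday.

My question requires a group with normal cilia, and I cannot assume that of the flox/+ mice. Deleting a single Ift88 copy can leave fewer stem cells ciliated and make regeneration poorer. Mixed controls would slide toward the knockouts, leaving only 1 − ph of the real gap, where p is the heterozygous share of controls and h is their fraction of the knockout deficit. If training does act through cilia, I might also understate its benefit in normal muscle.

So I will fill both "cilia present" arms with Cre-positive, tamoxifen-treated +/+ mice, even if that means waiting for more litters. Any heterozygotes I keep will get arms of their own.

The evidence for this dosage effect is limited, and carrying it over to the tibialis anterior is only plausible. To check, I will stain uninjured fibers from at least four mice per genotype for PAX7, FOP and detyrosinated tubulin, then calculate each mouse's percentage of stem cells with a ciliary shaft. Simply spotting some cilia would miss a partial loss.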